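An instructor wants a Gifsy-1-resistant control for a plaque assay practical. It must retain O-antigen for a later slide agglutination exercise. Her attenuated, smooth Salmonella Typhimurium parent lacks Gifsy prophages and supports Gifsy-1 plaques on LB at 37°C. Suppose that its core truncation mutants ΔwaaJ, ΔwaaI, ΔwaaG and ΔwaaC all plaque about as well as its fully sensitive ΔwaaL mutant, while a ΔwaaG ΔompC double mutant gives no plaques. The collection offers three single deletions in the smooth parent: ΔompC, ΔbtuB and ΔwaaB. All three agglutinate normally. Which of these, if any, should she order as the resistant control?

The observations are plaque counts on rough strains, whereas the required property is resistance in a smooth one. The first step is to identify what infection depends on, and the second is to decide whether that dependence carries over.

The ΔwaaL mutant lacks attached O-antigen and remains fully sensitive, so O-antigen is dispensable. What if losing O-antigen also changes how the phage gets in? Every core truncation removes the coat along with the sugars that anchor it, potentially exposing proteins that are hidden in the parent. The resistance of ΔwaaG ΔompC would then identify a route available only in rough cells, and the whole series could plaque even if smooth cells strictly required a core sugar.

Under that reading, smooth ΔompC would stay sensitive. Nothing implicates BtuB. The remaining strain, ΔwaaB, removes a branch galactose while keeping O-antigen, so it alone could damage a core receptor without uncovering the porin.

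The stated results allow this reading but cannot prove it or identify the sugar. The deciding knowledge is empirical: on smooth Typhimurium, Gifsy-1 tends to need that galactose and to do without OmpC. How widely this holds among strains is little explored, and one overnight spot assay would reveal an exception.

Order ΔwaaB, which should resist the phage and still agglutinate. Given the modest risk of a strain difference, spot Gifsy-1 dilutions on it and the parent once before the class.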